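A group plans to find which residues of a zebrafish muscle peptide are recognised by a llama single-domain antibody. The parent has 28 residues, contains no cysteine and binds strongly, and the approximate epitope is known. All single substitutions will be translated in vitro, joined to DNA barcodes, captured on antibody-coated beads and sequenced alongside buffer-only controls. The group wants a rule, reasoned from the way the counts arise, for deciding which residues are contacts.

The customary reading equates a fall in enrichment with a fall in binding. Its flaw is that the sequencer counts tags, and binding is only one requirement for a tag to be recovered.

As a simple model that ignores background, write a variant's count as proportional to N × Q × B. Here N is tag abundance, Q combines probe quality, presentation and recovery, and B is the contribution of binding. Buffer-only controls account for N. Dividing the variant's corrected enrichment by the parent's then gives

R = (Q of variant / Q of parent) × (B of variant / B of parent).

One value of R cannot determine both ratios, so one low score cannot identify a contact.

Next, consider a substitution well outside the epitope. No contact has been replaced, so any shift there shows how far scores can move without one. In PepSeq scans of GroEL peptides with mouse monoclonals, an introduced cysteine can lower enrichment wherever it is placed, while other flanking changes vary widely without a consistent direction by amino acid. The mechanism is unresolved. For this llama antibody and these probes, the cysteine loss is a risk to check, and other amino acids might show trends too.

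Finally, losing an essential side chain should hurt binding with many different replacements. Agreement among them is therefore much stronger evidence than any one score. The procedure follows.

1. Measure the parent and all variants in triplicate, including a few flanking cysteine controls.
2. If a conclusion hangs on cysteine, compare it with serine, alanine and wild type at about five distant positions.
3. Analyse cysteine normally if it behaves like the others. If it is consistently lower or higher, exclude it from contact calls, without importing a correction factor.
4. Require most varied substitutions to abolish binding. One workable rule is a mean Z below 5 for at least 12 of 19, with the parent well above 5.

Accept positions with that agreement, and make no call where only cysteine lowers the score.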